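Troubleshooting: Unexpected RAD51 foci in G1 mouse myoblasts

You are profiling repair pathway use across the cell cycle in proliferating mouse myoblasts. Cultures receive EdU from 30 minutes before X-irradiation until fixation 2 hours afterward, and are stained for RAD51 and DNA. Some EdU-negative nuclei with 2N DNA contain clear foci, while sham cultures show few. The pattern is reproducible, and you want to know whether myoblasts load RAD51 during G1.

Reporting G1 loading now could assign these foci to the wrong phase. A myoblast irradiated in G2 or mitosis can divide despite the checkpoint, leaving two damaged 2N daughters. Their parent finished replication before EdU arrived, so both pass your gate. Shams and repeats cannot reveal this.

**Remedy:** Repeat with division blocked in parallel cultures.

1. Find the lowest nocodazole concentration at which unirradiated myoblasts accumulate mitoses without anaphases or telophases, starting near 50 ng/mL.
2. Give sham and irradiated cultures nocodazole or vehicle continuously from 1 hour before exposure until fixation.
3. Exclude EdU-positive, mitotic and 4N cells. Score about 200 G1 nuclei per condition in each of three experiments.
4. Subtract each sham's positive fraction from that of its irradiated partner.
5. Confirm that irradiated S/G2 cells still form foci in the drug.

**Interpretation:** A response that vanishes under the block was probably inherited through division. One that remains supports G1 recruitment, though not completed recombination, and a partial loss suggests both. Evidence for this artifact is limited to one fibroblast line, so let the comparison decide for myoblasts.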